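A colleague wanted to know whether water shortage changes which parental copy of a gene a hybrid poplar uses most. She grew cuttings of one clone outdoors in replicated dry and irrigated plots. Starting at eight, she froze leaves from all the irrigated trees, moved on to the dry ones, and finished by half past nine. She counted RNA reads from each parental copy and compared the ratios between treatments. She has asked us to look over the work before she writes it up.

Treatment is confounded with collection time. Sharing a cell cancels only influences that scale both alleles equally, and alleles can respond differently to morning light, warmth or the clock. Ninety minutes outdoors may shift ratios at hundreds of genes, although the extent in poplar needs checking. Since the treatments never overlap in time, adjustment cannot reliably separate the causes. She should report the comparison as confounded and collect again, alternating dry and irrigated trees and recording order. She can then fit each gene, with precision weights, as log2 ratio = treatment + block + cubic(order).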